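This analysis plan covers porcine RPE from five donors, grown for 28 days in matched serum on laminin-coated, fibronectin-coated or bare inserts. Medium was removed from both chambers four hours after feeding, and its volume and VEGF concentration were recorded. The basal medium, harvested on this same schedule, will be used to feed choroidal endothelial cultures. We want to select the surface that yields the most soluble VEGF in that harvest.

The usual approach is to compare surfaces by their VEGF readings, and its flaw appears when those readings stand in for cell polarity. A four-hour basal:apical ratio can be even or inverted in well-polarized cells on coatings. A polarity ranking would therefore require the basolateral:apical distribution of a membrane marker such as BEST1.

Our endpoint, however, is the VEGF present in the harvested medium, which the assay measures directly. Any VEGF that a coating might retain would never reach the endothelial cells, so it is rightly left out. We will proceed with the standard analysis.

For each insert, we will subtract the fresh-medium blank from the basal concentration and multiply by the basal volume. Replicates will be averaged within donors, and surfaces will be compared with donor as a blocking factor. We will report mean differences with confidence intervals and select the surface with the greatest yield. If donor variation obscures the differences, culture success will decide. Our conclusion will concern VEGF yield under this harvest schedule.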